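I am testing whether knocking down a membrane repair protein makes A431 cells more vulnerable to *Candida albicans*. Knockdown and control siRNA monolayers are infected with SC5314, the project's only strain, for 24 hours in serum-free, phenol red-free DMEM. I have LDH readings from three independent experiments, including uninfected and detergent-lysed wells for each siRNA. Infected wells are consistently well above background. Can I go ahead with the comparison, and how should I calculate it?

Yes, analyze the data you have. Serum-free DMEM becomes a concern when comparing clinical vaginal isolates, because most form hyphae poorly in it and can seem harmless. That work calls for RPMI-1640. All your infections use SC5314, which filaments and damages cells reproducibly in DMEM, so you have no reason to change medium.

First confirm that the readings, including the lysed wells, fall within the kit's linear range. Average the technical replicates, then calculate the following separately for each siRNA in each experiment:

Cytotoxicity (%) = 100 × (infected − uninfected)/(lysed − uninfected).

Using each condition's own controls matters because knockdown may alter cell number or total LDH. Look at the uninfected values too, since losing a repair protein could make cells leak without any fungus.

Compare knockdown with control as paired observations, treating the three experiments as your replicates. Plot every pair and report the mean difference with its confidence interval. Provided the knockdown is verified, a consistent increase supports a protective role for the protein against this strain.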